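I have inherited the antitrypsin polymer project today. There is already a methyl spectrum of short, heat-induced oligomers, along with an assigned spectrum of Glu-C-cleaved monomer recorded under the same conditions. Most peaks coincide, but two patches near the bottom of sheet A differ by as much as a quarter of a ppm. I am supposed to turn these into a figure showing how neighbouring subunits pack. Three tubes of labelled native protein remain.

Before drawing anything, I need another reference. Glu-C cleaves at P5–P4, so our monomer's inserted strand is missing four residues, which alone could explain both patches. Chymotrypsin cleaves at P1–P1′ and preserves the whole strand. That is worth sacrificing much of my stock as covalent complex.

I will pilot 1 mole of chymotrypsin per 1.5 of antitrypsin overnight at 37 °C, then scale up, add inhibitors and isolate free cleaved monomer by anion exchange. I will repeat the overlay at matched buffer and temperature. Any patch that disappears stays out of my packing figure.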